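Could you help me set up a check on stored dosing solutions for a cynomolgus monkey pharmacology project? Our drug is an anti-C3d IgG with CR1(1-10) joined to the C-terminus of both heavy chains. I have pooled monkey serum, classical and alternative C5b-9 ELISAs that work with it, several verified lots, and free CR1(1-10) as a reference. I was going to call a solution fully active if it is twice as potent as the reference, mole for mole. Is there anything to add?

Please establish each pathway's expected ratio before adopting two. In human serum, this format is around 6 to 12 times as potent as the monomer in the alternative pathway, but only about twice as potent in the classical pathway. The likely cause is that tethered CR1 units engage neighboring C3b molecules, an advantage that C4b-based classical convertases seem not to offer to the same degree. If monkey serum behaves similarly, your rule would approve a solution that had lost most of its alternative-pathway potency. The human figures may not transfer, so here is how to get your own.

1. Titrate verified fusion and monomer on the same plate for each pathway. Use molar concentrations of whole protein, treat serum dilution identically, and cover both plateaus.
2. Compute R = IC50(monomer) / IC50(fusion). Halve it for the gain per CR1 unit.
3. Include human serum as a bridge. Your attachment geometry is the most favorable one, and provisional human limits are about 4-15 for the alternative pathway and 1-3 for the classical.
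4. Repeat the monkey assays independently across your verified lots. For each pathway, take the mean of log R plus or minus three standard deviations and convert back to obtain limits.
5. Test stored solutions against both ranges. If the alternative ratio falls from a high baseline to 1-3, look for clipping, whatever the classical result. If both fall, check for overestimated concentration or inactivation. If ratios rise, examine the reference, the concentrations and aggregation.
6. Confirm the baseline pattern by hemolysis. The parent antibody should be inactive, while a single-CR1 fusion and an untargeted bivalent Fc fusion will show how much depends on valency.

Measure C3d binding separately too. A large ratio does not show that the antibody still finds its target, and the avidity explanation itself remains an inference.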